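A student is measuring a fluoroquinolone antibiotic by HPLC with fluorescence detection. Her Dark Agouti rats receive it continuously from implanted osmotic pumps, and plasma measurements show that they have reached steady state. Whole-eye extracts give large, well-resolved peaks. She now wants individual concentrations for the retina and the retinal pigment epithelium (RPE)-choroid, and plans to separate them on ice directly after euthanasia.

**1. What is the greatest threat to her retinal measurement?**

Fluoroquinolones bind melanin, and unfixed retina tends to tear away with pigment attached. No detector can tell which layer supplied the extracted drug. The result is multiplied by 1 + f(R − 1), with f the contaminant's share of sample mass and R the RPE-choroid/retina concentration ratio. If R were 200, just 1% contamination would triple her answer.

**2. How should she collect the tissues?**

She should firm the layers by brief fixation. Right after euthanasia, before removing the eye, she withdraws roughly 10 µL of aqueous with a 30G syringe. Through a 20G hole 2 mm behind the limbus, she collects roughly 6 µL of vitreous using a pulled glass capillary with a broken tip. Both fluids are frozen.

The excised, trimmed globe then spends **90 minutes in 2 mL of 10% neutral buffered formalin at room temperature**. Timing matters, because underfixed tissue is soft and overfixed tissue is brittle.

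She blots it, opens it around the limbus, and takes out the cornea, iris-ciliary body and lens. She quarters the cup, clears leftover vitreous, and detaches the retina at the optic nerve and ora serrata. She picks away pigment and discards heavily marked pieces. Finally, she strips RPE-choroid from sclera, avoiding ciliary remnants, and weighs the tissues.

**3. Which checks does she need?**

Beforehand, she should incubate 1 µM drug with 1 mg/mL melanin for two hours, spin it down, and compare solvents on the pellet. Adding 100 mM ammonium hydroxide to 4:1 ethanol:water may improve extraction.

Separation needs histology, since absorbance overlooks carryover under about 1%.

Most drug should survive fixation, but the evidence is sparse and concerns oral dosing. She should fix one eye per validation animal, leave the other fresh, and compute 100 × fixed/fresh concentration for combined retina, RPE-choroid and sclera. Left-right fluid differences indicate noise. Even good recovery leaves retinal loss or redistribution possible, and reaction with formaldehyde needs separate testing.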